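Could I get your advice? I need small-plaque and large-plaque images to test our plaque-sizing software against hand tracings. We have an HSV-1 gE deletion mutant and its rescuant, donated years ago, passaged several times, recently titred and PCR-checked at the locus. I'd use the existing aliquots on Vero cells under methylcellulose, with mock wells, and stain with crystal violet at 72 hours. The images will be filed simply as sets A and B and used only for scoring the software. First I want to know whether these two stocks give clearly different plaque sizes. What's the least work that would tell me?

The first thing to consider is whether Vero cells will show the difference. Losing gE impairs cell-to-cell spread, and methylcellulose makes plaque growth depend heavily on that route. The defect tends to be less dramatic in Vero cells than in keratinocytes or polarised epithelia, but 72 hours allows several rounds of spread, so I would expect visibly smaller mutant plaques, with some overlap between individual sizes.

The age and passage history come next. Either stock could have picked up secondary changes, including syncytial variants, that a PCR at the locus would miss. That would matter if you were attributing the size difference to gE. Your images will just be sets A and B, judged against hand tracings, so the cause of the difference has no bearing on the result. Any drift that erased the contrast or produced odd shapes would show on the stained plate, which leaves nothing for sequencing or plaque purification to add.

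Crowding could spoil the comparison, since rescuant plaques can merge by three days. Your recent titres take care of that by letting you choose sparse wells. I also wondered whether very small mutant plaques might be hard to see with crystal violet, but by then they should be discernible, and your mock wells will show what ordinary gaps in the monolayer look like. If you happen to have kept stained titration plates made under the same conditions, a glance at them may already answer you.

Otherwise, run the assay you described once, using one six-well plate per stock from the existing aliquots. Include a mock well and spread the rest over two or three dilutions centred on roughly 30 plaques per well. Stain both at 72 hours and compare them side by side. If the difference is obvious by eye, photograph those same wells and you have your image sets. I am fairly confident it will be, and I would add nothing beforehand.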